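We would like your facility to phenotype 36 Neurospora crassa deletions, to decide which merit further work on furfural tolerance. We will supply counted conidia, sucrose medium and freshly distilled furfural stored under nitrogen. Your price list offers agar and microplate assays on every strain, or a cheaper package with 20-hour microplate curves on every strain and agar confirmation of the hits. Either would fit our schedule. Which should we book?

Oxidised furfural is the problem that clients most often ask about, and your freshly distilled stock takes care of it. The packages differ in something else, which is whether the quick assay gets to decide what the slow one examines. That saves money safely only when everything that the slow assay would find also shows in the quick one. Otherwise the confirmed results look excellent, while the losses stay out of sight.

For Neurospora and furfural, that condition can fail. Deletions exist that grow substantially worse than wild type on furfural agar but have ordinary lag and inhibition in wells. Few examples are known, and there is no established explanation, so we cannot guess which of yours might behave this way. Under the cheaper package, any that did would be reported as negative and never reach an agar plate.

Please book both assays for all 36, so that none is rejected on optical density alone. We will calibrate your wild type at 0, 15, 30 and 60 mM in each format, then run a moderate and a strong dose with untreated controls, in three independent replicates. Allow several days for the agar, where even wild type can sit for 40 hours at 60 mM before growing. Your report will have separate columns for germination at four and six hours, lag, endpoint inhibition, and extension rate corrected for untreated growth. Pursue any strain that is reproducibly worse than wild type in any column, even if its liquid curve looks perfect.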